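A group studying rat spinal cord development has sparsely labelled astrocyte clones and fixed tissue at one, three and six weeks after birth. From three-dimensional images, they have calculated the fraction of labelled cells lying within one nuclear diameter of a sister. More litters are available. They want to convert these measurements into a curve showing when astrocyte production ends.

Let N be the number of labelled cells and D the number of close pairs. If each cell divides at rate b, pairs appear at roughly bN. If each pair separates at rate s, pairs disappear at sD. Thus:

dD/dt ≈ bN − sD.

When separation is fast, the terms nearly balance, and the paired fraction is f = 2D/N ≈ 2b/s. Reading f as proliferation therefore assumes that s stays constant. If both rates fall together, f can stay level. If both reach zero, existing pairs simply remain.

This appears to happen in mouse cortex, where roughly a fifth of labelled astrocytes are paired both during early expansion and after division has almost ceased. Stalling there is inferred from fixed tissue, and the percentage may not transfer to rat spinal cord.

The group should therefore assess the two processes separately. At each age, give EdU either 24 or 48 hours before fixation. Build the production curve from the percentage of labelled astrocytes that are EdU-positive at the 24-hour delay. Then compare distances between EdU-positive sisters across delays. If the extra day adds less distance in older rats, separation is slowing and f will overstate their division.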